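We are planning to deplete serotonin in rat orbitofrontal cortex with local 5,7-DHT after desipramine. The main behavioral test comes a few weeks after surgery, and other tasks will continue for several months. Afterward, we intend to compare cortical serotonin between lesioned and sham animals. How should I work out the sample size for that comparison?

Base the calculation on additional lesioned and sham rats, prepared identically and killed when the main test begins. Orbitofrontal serotonin falls to around a fifth of sham at three weeks but can recover fully by about three months, so your final assay will probably look normal even after successful surgery. Use n ≈ 16 × (SD/difference)² + 1 per group, entering the early deficit, for 80% power at a two-sided alpha of 0.05. Keep behavioral animals whose final levels are normal. Evidence on timing is limited, so also sample any later stage that requires depletion.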